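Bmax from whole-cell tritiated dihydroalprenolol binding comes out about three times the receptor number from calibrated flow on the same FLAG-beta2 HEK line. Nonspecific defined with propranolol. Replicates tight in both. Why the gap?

Most likely the assays count different pools. Dihydroalprenolol and propranolol both cross membranes, so your Bmax includes intracellular receptors, which can be plentiful in overexpressing HEK cells. FLAG staining of intact cells sees only the surface.

Repeat the binding with nonspecific defined in parallel by propranolol and 1 µM CGP-12177, which is hydrophilic. If the CGP-displaceable Bmax matches flow, you have your explanation. Tritiated CGP-12177 would give the surface count directly.

If the gap persists, suspect flow undercounting. One antibody can bridge two receptors, costing up to twofold, so titrate to saturation, check the calibration's fluorophore-to-antibody assumption, and try a Fab. With M1, keep calcium in every buffer, including washes. Finally, recheck the cell counts and specific activity behind your sites-per-cell calculation.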